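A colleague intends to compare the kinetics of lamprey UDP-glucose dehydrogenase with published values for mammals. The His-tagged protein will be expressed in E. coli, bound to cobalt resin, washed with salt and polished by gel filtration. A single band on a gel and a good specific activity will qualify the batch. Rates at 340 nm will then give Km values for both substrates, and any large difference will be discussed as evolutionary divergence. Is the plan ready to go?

The usual approach accepts a clean, active protein as ligand-free, but neither a gel nor specific activity reveals a bound nucleotide. The human enzyme made in E. coli retains the inhibitor UDP-4-keto-xylose through salt washes, dialysis and gel filtration. This causes a lag and roughly doubles the apparent Km for UDP-glucose, and it is the likely reason for an NAD+ value some ten to twenty times higher. Bench experience suggests that the lamprey protein carries it too, so check before crediting evolution.

1. Scan imidazole-free protein at about 7 mg/mL in a short-path cuvette. Boil for one minute, cool, centrifuge and scan the supernatant at the same path length.
2. Calculate nucleotide per subunit as (supernatant A262 / 9,820) divided by ((original A280 − supernatant A280) / ε). For the human subunit ε is 50,600, so substitute the lamprey coefficient.
3. Look for a lag at 340 nm, ideally by stopped flow, with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Human enzyme preincubated for five minutes in 1 µM UDP-xylose provides a positive control.

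With neither nucleotide nor lag, the planned purification stands. A lag alone points to another cause. If nucleotide appears, confirm that the protein tolerates pH 9.2 and try the procedure that works for the human enzyme on TALON:

1. Wash the loaded column to baseline with 50 mM Na/K phosphate, pH 7.8, containing in turn 300 mM NaCl with 5 mM imidazole, 1 M NaCl, and 10% glycerol.
2. Apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Twenty column volumes is a first guess. Leave out glycerol, which complexes borate and lowers the pH.
3. Elute with 300 mM imidazole in the phosphate buffer, dialyze and repeat the checks. Try washing longer if nucleotide persists.

Approve the species comparison once the nucleotide ratio is near zero, and use mammalian values from inhibitor-free enzyme.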